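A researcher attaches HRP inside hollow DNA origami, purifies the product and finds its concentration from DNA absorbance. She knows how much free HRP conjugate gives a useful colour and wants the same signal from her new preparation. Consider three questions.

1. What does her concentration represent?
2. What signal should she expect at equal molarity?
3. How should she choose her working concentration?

1. DNA absorbance counts every origami, occupied or empty, and says nothing about catalysis.

2. She cannot predict it. Open tubes at pH 5 can be about fivefold slower with oPD, and slower again with TMB. Well-loaded closed cages can boost turnover nearly tenfold with ABTS at pH 7.5. This disagreement remains unexplained.

3. She should measure both preparations' blank-corrected initial rates in her own buffer and substrate. Dividing rate per mole of origami by rate per mole of conjugate gives r. Her usual concentration divided by r is the answer.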